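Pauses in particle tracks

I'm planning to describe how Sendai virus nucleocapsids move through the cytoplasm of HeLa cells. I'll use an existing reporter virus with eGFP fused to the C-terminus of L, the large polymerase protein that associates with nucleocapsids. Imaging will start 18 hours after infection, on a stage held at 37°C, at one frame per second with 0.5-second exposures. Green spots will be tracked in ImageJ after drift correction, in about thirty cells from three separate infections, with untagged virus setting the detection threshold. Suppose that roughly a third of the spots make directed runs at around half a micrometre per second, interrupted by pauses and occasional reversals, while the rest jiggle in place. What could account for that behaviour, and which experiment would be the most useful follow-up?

A nucleocapsid is too large to diffuse freely through cytoplasm, so it jiggles until coupled to a motor. Sustained runs at half a micrometre per second fit kinesin or dynein transport. Pauses would follow detachment or obstruction, and reversals a switch between opposing motors. At 18 hours and 37°C, infected cells should still be actively transporting nucleocapsids.

Proteolysis could release some eGFP, but free tag crosses several micrometres during one exposure and would appear as haze. To mislead, it would have to concentrate in moving puncta, which is unlikely for a soluble protein. The exposure itself smears a moving spot by only about 0.25 micrometres, so runs remain trackable, although subsecond pauses will be missed.

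The likeliest explanation is motor-driven transport along microtubules, plausibly aboard Rab11-positive recycling endosomes, with the jiggling spots unattached or tethered. The most useful follow-up is to repeat the tracking after roughly an hour in about 10 µM nocodazole, alongside vehicle controls, confirming microtubule loss by tubulin staining. Adding the drug only once infection is established separates transport from earlier effects on replication. Directed runs should largely vanish while jiggling persists, then return after washout. Two-colour imaging with Rab11a could then identify the carrier.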